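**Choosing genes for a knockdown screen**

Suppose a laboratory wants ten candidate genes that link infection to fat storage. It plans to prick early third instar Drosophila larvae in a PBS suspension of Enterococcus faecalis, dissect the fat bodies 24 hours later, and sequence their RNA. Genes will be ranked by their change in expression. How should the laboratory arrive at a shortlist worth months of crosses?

The shortlist depends on larvae that survive with their fat bodies in place. At this stage, a puncture made in PBS can let gut and fat body spill out, which removes both animals and target tissue from the experiment.

Settle the wounding procedure before collecting RNA. Mineral oil is the first remedy to try for spillage, though its benefit is unproven. Dip intact larvae in the bacterial suspension, and only then move them to the drop in which they will be pricked. Have one operator alternate between PBS and oil, about 30 larvae each, keeping the needle, site and ten minutes on ice constant. Score extrusions and next-day survivors bearing melanized clots. Choose oil if it yields clearly more intact survivors. If both media perform well, retain PBS, and if both perform poorly, improve needle depth and handling.

Then collect infected, sterile-wounded and unwounded groups together. Injury alone lowers midway and raises Pcyt1 for roughly a day, much as infection does. Draw the ten candidates from genes that differ between infected and sterile-wounded larvae.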